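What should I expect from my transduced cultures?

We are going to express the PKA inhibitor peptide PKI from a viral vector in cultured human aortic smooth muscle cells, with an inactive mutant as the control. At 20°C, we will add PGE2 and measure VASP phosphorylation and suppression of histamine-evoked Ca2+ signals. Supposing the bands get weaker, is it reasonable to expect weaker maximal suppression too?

Best answer: Yes. That expectation goes wrong in these cells with certain other inhibitors. The competitive cAMP antagonist Rp-8-CPT-cAMPS, for example, reduces PGE2-evoked phosphorylation but leaves maximal Ca2+ suppression as it was. You are using PKI, however, and in this system PKI lowers both phosphorylation and the maximum that PGE2 can achieve. The straightforward prediction is the right one.

Run the experiment as you intended. Confirm delivery on the blot, where VASP phosphorylation at 100 nM PGE2 should be about half that in the mutant control. In sister wells, measure the histamine response across your PGE2 concentrations, reaching the plateau so that you can compare maxima. Take the size of the functional loss from those Ca2+ measurements.

The inactive mutant accounts for the effects of transduction and peptide expression, so a lower maximum with active PKI confirms that PKA contributes to the suppression. Write down that both readouts will fall, and go ahead with your design.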